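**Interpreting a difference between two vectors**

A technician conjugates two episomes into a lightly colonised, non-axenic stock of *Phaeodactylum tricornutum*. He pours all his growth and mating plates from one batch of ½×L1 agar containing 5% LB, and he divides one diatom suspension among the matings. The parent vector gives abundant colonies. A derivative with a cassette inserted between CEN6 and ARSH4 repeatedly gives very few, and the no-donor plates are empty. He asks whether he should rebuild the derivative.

The growth medium deserves attention when recipients have been raised on mineral agar alone, often from fear of feeding resident bacteria. Leaving out 5% LB at that stage sacrifices about half the harvest and half the exconjugants per cell. Here the growth plates already contained it, and the same recipients performed well with the parent vector. The straightforward reading therefore stands, and the fault lies with the derivative. He should move the cassette so that CEN6 and ARSH4 are adjacent again, then repeat the mating with his existing culture routine.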